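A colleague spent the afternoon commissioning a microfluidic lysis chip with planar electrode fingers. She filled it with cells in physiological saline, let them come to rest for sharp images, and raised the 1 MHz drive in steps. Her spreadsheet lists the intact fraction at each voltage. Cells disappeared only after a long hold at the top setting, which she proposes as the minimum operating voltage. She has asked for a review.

Most people would begin by watching resting cells too. However, negative dielectrophoresis moves them onto the finger centres, where the field is weak, so her eventual lysis may have been thermal. Flowing cells must cross the intense edge fields and may lyse at lower settings.

She should pump steadily and compare outlet with inlet after several transit times, lowering the voltage about 1 V per run. The minimum is the last setting where cells enter but neither exit nor collect inside. She should repeat at several speeds, keeping the outlet well below 50 °C.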